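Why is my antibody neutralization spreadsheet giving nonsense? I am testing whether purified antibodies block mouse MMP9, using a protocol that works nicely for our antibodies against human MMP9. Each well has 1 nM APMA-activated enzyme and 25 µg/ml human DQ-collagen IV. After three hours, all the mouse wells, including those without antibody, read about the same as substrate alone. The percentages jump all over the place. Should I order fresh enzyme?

Hold off on that order, because your enzyme may be fine. Human MMP9 gives a solid signal on human collagen IV at 1 nM, but the mouse version reportedly leaves it undigested while still cutting gelatin and peptide substrates. Your spreadsheet divides by the gap between the antibody-free wells and the blank. With that gap near zero, ordinary noise turns into wild percentages.

There is not much evidence behind this species difference, so settle it with two controls, each with its own blank. Put 1 nM activated human MMP9 on your current collagen lot for three hours. Separately, put 1 nM of your activated mouse MMP9 on 25 µg/ml DQ-gelatin for 30 minutes.

If both rise, move the neutralization assay to gelatin. Pick an enzyme concentration in the linear range and calculate 100 × [1 − (with antibody − blank) / (without antibody − blank)]. Do any human comparison on gelatin as well. If the gelatin stays flat, check activation before replacing the enzyme. If the human control stays flat, check the collagen and assay setup.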